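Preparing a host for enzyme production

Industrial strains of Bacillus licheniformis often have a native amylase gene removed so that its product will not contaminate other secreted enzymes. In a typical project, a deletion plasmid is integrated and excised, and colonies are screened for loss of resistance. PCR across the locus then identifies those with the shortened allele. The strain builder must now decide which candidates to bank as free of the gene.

Neither screen looks for the gene elsewhere in the chromosome. In Bacillus subtilis, pMAD deletion can leave a displaced copy of a single-copy target. The evidence is limited and may not extend to other species, but testing is inexpensive.

Before banking, perform PCR with both primers inside the removed sequence and outside any region shared with paralogs. The parent must yield a product, and a reaction without template must yield none. Accept candidates that amplify an unrelated locus but give no internal product, since their genomes lack the tested segment.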